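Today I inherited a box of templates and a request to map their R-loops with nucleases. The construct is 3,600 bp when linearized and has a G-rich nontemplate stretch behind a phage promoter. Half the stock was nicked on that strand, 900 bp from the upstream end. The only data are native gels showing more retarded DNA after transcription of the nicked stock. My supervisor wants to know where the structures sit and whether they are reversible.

These shifts arise when the transcript stays paired with the template and displaces the other strand. In the intact stock, that strand is held at both ends and zips back after RNA removal. In my nicked stock, it has a loose end and may fold into a fork, probably through hairpins. The RNA is then the template's only cover. If I assume RNase H must erase S1 sensitivity, I could mistake successful digestion for failure, because it may actually open a gap.

I will start by predicting DNA folding just downstream of the nick, treating the score as a guide with no pass mark. I also need to verify that nearly all the nicked stock really is nicked. Since S1 can cut across from a nick, I will lower its dose until the untranscribed nicked sample stays almost intact.

The layout comes to sixteen tubes: two stocks, with or without transcription, each receiving buffer, RNase H, S1 or both. The crucial tubes get both enzymes at the same moment. Any sequential digests will have several waiting times and a simultaneous partner, because reannealing could hide the gap.

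My expected sizes are n and L − n − h, using total length L, nick position n and hybrid length h. Taking h as 100–200 gives a tight 900 bp band and a diffuse product around 2,500–2,600 bp, easily separated on native agarose. I expect a strong pair only when nick, transcription and both enzymes coincide. Full-length DNA should remain abundant, the intact stock should largely resist breakage, and S1 by itself should chiefly remove the retarded material.

I will judge RNA removal by disappearance of the S9.6 supershift and, if possible, seek surviving nick-dependent forks by atomic force microscopy. The precedent is a single region in vitro with unmeasured gap lifetimes, so my conclusions will stay with this construct.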